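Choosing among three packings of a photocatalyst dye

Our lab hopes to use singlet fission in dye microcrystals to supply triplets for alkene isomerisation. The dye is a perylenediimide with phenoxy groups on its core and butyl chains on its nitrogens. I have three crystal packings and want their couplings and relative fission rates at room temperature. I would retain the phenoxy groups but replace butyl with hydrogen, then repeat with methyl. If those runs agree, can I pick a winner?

Best answer: You need a reference with the butyl chains present, because two small caps can agree and both be wrong. That happens in computed phenylethyl perylenediimide dimers displaced about 3.2 Å along the long axis and 0.4 Å along the short one. Hydrogen and methyl each underestimate the coupling by some 40%, with almost no sign of trouble in the excitation energies.

It remains an open matter whether a core-substituted dye like yours behaves that way. If it does, your winner could be an artefact of the model. Here is how to find out.

1. Decide how much coupling error your choice can tolerate. Start with the pair most important to that choice, favouring any with a long-axis slip near 3.2 or 2.7 Å and a short-axis slip near 0.4 Å.
2. Build a capped version and a complete version with the same slips and spacing. Prepare the monomers exactly as you will in production.
3. Get both couplings at one affordable level. One option is nonorthogonal configuration interaction built from CASSCF(8,8) monomer ground, excited singlet, triplet, cation and anion states. Mix charge-transfer configurations into the singlet and the triplet pair alike.
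4. Accept the cap for that packing if it meets your tolerance. If it fails, ethyl in the crystallographic orientation is the first thing to try. Extend it as necessary, up to the whole butyl.
5. Repeat for the other two packings. Don't carry over a scale factor, since in perylenediimides without core substituents even the direction of the cap's effect changes with slip.
6. Estimate relative rates as V² exp(−ΔE/2kT), where V is the coupling and ΔE is the triplet-pair energy less the singlet energy. At room temperature, raising ΔE by several hundredths of an electronvolt can undo almost a doubling of V.

Pick a winner if its margin is larger than the trimming error, and otherwise report a tie.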